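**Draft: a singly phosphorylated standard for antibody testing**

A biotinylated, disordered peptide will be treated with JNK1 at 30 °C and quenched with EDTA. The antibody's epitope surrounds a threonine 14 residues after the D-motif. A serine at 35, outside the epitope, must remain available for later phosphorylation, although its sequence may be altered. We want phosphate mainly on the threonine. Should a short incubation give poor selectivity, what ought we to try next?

**Comments**

Stopping early enriches whichever product forms fastest, and this draft takes the closest target to be the fastest. On a pliable tether, proximity may confer so little advantage that a more reactive target farther away wins.

Here that could be the serine. Shorter incubations would then enrich the wrong phosphopeptide, and a good antibody might be rejected for binding it weakly.

Across approximately 13 to 43 residues downstream, JNK1 rates can depend chiefly on flanking sequence and acceptor, with serine favoured over threonine. Pushing the serine out to 43 is therefore unlikely to help. Other groups' results are mixed, so measure before relying on this.

1. Follow both sites by NMR in a labelled version, assigning them with single alanine mutants.
2. Leave the epitope intact. Change the far serine to threonine, retain the following proline, and try several flanks to find a slower context.
3. Keep that site downstream. Upstream placement suppresses phosphorylation so strongly that the later reaction may not finish.
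4. Fit both sites to 1 − exp(−kt). When the epitope is 90% modified, the far site will be 68% modified with a twofold rate ratio, and 21% with a tenfold one.
5. Quench at about 2.3/k for the epitope site only if the measured ratio gives acceptable purity. Otherwise, purify the singly modified species.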